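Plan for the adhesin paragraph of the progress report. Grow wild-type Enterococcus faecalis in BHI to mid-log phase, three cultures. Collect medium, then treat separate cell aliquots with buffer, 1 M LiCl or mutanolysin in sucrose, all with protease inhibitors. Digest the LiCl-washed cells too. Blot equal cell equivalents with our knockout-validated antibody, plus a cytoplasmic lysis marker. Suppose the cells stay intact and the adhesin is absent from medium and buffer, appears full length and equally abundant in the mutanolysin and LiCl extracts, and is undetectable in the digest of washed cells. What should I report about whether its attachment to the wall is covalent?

The mutanolysin band alone cannot tell me much, because dissolving peptidoglycan frees both proteins bonded to it and proteins merely clinging to it. The distinction rests on the salt. Molar LiCl disrupts ionic and other weak interactions, but it cannot break the amide bond that sortase makes to a cross-bridge.

Could the equal bands mean two populations, one anchored and one loose? They came from separate aliquots loaded at equal cell equivalents, so they can be the same molecules released in two ways. An anchored population would have stayed behind during the salt wash and appeared when I digested those cells. That digest is blank, and the salt extract already contains as much as mutanolysin releases from unwashed cells. This also makes it unlikely that residual salt simply inhibited the enzyme and hid a substantial pool, since there is no missing adhesin to account for.

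Could something have cut an anchor during extraction? E. faecalis has gelatinase and autolysins, and my inhibitors would not necessarily stop them all. But proteolysis would tend to shorten the protein, and autolysis would tend to leave assorted wall fragments attached and smear the band. I have full-length protein, nothing shed into medium or buffer, and intact cells. Complete, clean cleavage occurring only in LiCl is a strained explanation.

I also wonder whether I am seeing an internal precursor or an unrelated protein. The lysis marker argues against leakage, and the knockout validation establishes the band's identity. Some adhesin could remain with the protoplasts, but that would not alter how the wall fraction behaves.

I am confident enough to write the paragraph without another experiment. I will report that, in mid-log cells grown in BHI, the adhesin is noncovalently associated with the cell wall, being released at full length by 1 M LiCl, with no covalently anchored fraction detectable on subsequent mutanolysin digestion.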